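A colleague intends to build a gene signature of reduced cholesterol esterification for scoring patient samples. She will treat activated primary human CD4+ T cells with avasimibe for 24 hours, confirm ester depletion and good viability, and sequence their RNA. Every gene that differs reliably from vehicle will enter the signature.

This design cannot give the signature the meaning she intends. Avasimibe also suppresses glucosylceramide synthase (GCS) in these cells, sharply lowering plasma membrane hexosylceramide and raising ceramide. Any genes responding to that shift would pass her checks, and patients could then be scored partly on sphingolipid metabolism.

She should sequence four parallel conditions from each donor: vehicle, avasimibe, pactimibe and eliglustat. Pactimibe is the key addition, since it blocks the esterifying enzyme SOAT with no detectable GCS suppression in these cells. Its dose must be non-toxic and match avasimibe's ester depletion. Eliglustat shows what selective GCS inhibition does, whereas overlap with the less selective PDMP would not identify a GCS response. She should also measure both membrane sphingolipids in all four conditions.

Avasimibe-responsive genes shared only with eliglustat point to GCS and should be dropped. Those shared with both comparators may answer to both pathways and should be set aside. She should build the signature from genes reproduced by pactimibe alone, with sphingolipids unchanged in that arm.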